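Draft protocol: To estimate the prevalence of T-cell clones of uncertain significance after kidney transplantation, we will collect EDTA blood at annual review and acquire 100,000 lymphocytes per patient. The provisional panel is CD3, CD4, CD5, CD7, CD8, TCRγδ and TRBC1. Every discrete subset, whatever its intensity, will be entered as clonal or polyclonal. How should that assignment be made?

Comments: The database allows two answers, but the measurement can fall between them. Forcing ambiguous readings into either category creates a bias that a larger sample won't remove.

Here those readings are TRBC1-dim subsets, a frequent and unexplained artefact of single staining, even in benign blood. Counting them all would inflate prevalence, while dismissing them could miss real clones. A dim subset qualifies as a clone only after restriction is demonstrated, so specify the following:

1. Stain both TRBC1 and TRBC2 in one tube.
2. Exclude γδ cells, define subsets without either TRBC channel, and collect at least 200 events each.
3. Score TRBC2:TRBC1 ratios outside 0.18 to 5.7 as restricted, after local verification.
4. Add an "indeterminate" category for dim subsets assessed with TRBC1 alone, and report it separately.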